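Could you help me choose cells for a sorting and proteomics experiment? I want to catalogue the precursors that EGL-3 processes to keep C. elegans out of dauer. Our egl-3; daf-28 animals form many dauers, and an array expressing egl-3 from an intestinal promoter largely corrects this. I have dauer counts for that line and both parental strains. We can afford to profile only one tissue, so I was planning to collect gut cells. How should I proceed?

Wait before committing to the gut, because it may not make the precursors you want. EGL-3 travels through the secretory pathway and might meet neuronal precursors after release. In insulin-dependent dauer formation, intestinal expression can rescue at least as well as neuronal expression even when the key substrates are detected only in neurons.

The evidence for this is thin, and extracellular cleavage is only inferred. Labs differ for unknown reasons, with other phenotypes rescued completely from particular neurons and not from intestine. Check your own case as follows.

1. Keep daf-28 mutant throughout, since convertase loss alone can look normal.
2. Map egl-3 and candidate insulins separately, using reporters that retain their genomic context.
3. Add neuronal and muscle rescue lines. Muscle normally lacks EGL-3, so rescue there suggests action at a distance. Use non-transgenic siblings as negative controls.
4. Calculate fractional rescue as (M − T)/(M − B), using the dauer frequencies of the double mutant (M), transgenic animals (T) and daf-28 single mutant (B). Compare expression levels before ranking lines.
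5. Check your promoters by using them to express the membrane-bound insulin receptor in its own mutant. Expect dauer rescue from intestine alone.
6. Delete the candidate insulins and see whether gut rescue disappears. Blot tagged substrate from rescued animals beside enzyme-null and uncleavable controls. Run reducing and non-reducing gels, because a terminal tag on a reducing gel can miss a failed distal cut.
7. Remove endogenous egl-3 from neurons and intestine separately, and repeat the rescue at single copy.

Give the last step priority, since removal tests where the enzyme is normally needed. Then sort the cells that make the substrates implicated by steps 2 and 6. If these are neurons, a gut catalogue could miss your targets however well the array rescues.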